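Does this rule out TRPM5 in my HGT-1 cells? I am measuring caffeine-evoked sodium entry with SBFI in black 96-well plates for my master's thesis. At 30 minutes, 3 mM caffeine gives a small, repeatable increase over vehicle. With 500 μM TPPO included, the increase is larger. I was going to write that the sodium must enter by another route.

No. At that concentration, TPPO alone raises the HGT-1 signal about as much as caffeine, so expect roughly double together, even though TRPM5 knockdown removes most of caffeine's effect. Add TPPO-only wells to check, as lower doses may differ. Swapping blockers is unreliable, since nicotine lowers the baseline and 9-phenanthrol overlaps SBFI's spectrum.

Instead, silence TRPM5 alongside mock and non-targeting controls, verifying by qPCR. For each group, calculate response = ratio(caffeine)/ratio(vehicle) − 1. Inhibition is 1 − response(knockdown)/response(control), and a reproducible reduction supports involvement.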